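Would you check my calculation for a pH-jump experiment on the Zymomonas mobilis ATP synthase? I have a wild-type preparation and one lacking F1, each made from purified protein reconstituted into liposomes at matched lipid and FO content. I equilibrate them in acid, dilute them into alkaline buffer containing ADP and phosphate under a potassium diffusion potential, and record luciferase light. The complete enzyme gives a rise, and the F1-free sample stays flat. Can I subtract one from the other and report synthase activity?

Yes, that subtraction is appropriate. A flat trace without F1 becomes doubtful in starved whole cells, where the mutant may also have lost substrate-level ATP production that the wild type retains. That is when you need both FO and F1 deletions and a glucose pulse to choose a background. Your samples are purified protein in liposomes. They have no glycolysis to be impaired, and glucose would test nothing.

Convert light to ATP by adding a known ATP standard to each sample in the final reaction buffer. Zero each trace at the moment of mixing, which removes the constant signal from any ATP contaminating your ADP. Then calculate net ATP(t) = [ATP(t) − ATP(0)]complete − [ATP(t) − ATP(0)]without F1.

Take the slope from the earliest part of the corrected curve, because the driving force decays after the jump. Divide by the amount of enzyme, and report the rate with its spread across independent reconstitutions. State the inner and outer pH and potassium concentrations so that readers know the driving force. You can describe the result as ATP synthesis by the reconstituted enzyme.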